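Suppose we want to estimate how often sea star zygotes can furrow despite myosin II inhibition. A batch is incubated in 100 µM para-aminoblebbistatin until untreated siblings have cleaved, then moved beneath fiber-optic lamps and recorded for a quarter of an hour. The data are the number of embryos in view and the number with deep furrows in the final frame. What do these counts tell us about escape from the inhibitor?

The natural first move is to divide furrowed embryos by total embryos and call that the escape rate. This assumes that recording changes nothing. Yet sea urchin embryos blocked with this nominally photostable compound can furrow, and even divide, after 5–7 minutes of intense white light, without any rinse.

Let d be the fraction that would furrow in darkness. The remaining fraction, 1 − d, is arrested. If recording releases a share r of those, the observed fraction is

F = d + (1 − d)r.

One count cannot separate d from r, and as r approaches one, even a perfect inhibitor looks useless. To obtain d, remove the exposure: keep treated siblings under foil and fix them in dim light when the movie ends. Report that value as escape. Then estimate release as

r = (F − d)/(1 − d).

Match the two samples' temperatures, since lamp heat could contribute. The urchin evidence supplies no numerical r and may not transfer to sea stars, so measure it across several exposure times and film only where it stays near zero.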